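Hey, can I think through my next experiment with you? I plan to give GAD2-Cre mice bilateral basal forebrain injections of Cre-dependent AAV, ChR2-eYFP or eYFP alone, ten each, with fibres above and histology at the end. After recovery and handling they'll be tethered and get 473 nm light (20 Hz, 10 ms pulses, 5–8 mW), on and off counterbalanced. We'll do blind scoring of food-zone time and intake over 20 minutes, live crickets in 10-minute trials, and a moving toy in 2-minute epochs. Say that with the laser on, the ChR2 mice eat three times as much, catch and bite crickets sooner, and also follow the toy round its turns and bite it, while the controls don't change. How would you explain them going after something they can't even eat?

Food-zone time records where a mouse is, and capture latency partly records how soon it meets a cricket. Both could change if stimulation simply made the animal run or explore more. If that were the whole effect, however, the mouse would cross the arena more often, meet the toy by chance and carry on when the toy turned away. Following it through turns and biting it requires continuous steering towards a target. Extra movement could shorten cricket latencies somewhat, but it cannot plausibly supply that tracking or a threefold rise in intake. Light, heat and tethering are shared by the unchanged eYFP controls.

A second possibility is indiscriminate gnawing. Intake measured by pellet weight responds to crumbs as well as swallowed food, so spillage should be collected. Yet a pure jaw-movement effect would produce biting of whatever was nearby, or chewing of nothing, without pursuit. It could add to the bite count while leaving the chase unexplained.

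The toy result makes sense because pursuit is triggered by cues available before anything is tasted, such as small size, motion and whisker contact. A moving toy supplies these, and edibility is only established after the bite. A circuit that lowers the threshold for approach and attack will therefore recruit those actions towards a rough imitation of prey. A signal that only increased the value of calories would explain the feeding more readily than the attacks on the toy.

The likeliest explanation is that activating basal forebrain GAD2 neurons promotes a target-directed programme of pursuit, biting and consumption that does not depend on the target's caloric value, plausibly by disinhibiting downstream hypothalamic or midbrain circuits. Food gets eaten, crickets get hunted, and the toy gets treated as prey. This shows that stimulation is sufficient to drive the behaviour, while its necessity in natural hunting would require inhibition to establish.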